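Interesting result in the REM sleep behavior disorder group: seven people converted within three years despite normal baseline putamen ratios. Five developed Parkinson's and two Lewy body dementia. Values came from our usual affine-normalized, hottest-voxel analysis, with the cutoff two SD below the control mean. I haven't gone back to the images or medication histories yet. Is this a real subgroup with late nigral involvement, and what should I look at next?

Possibly, but my best bet is that most had early loss that your cutoff missed. Two SD is a strict threshold, and someone can lose substantial binding, remain above it, and convert within three years. I'd check in this order:

1. Plot their age-adjusted z scores for the worse putamen against controls and nonconverters. This is the quickest test, since clustering between minus one and minus two suggests a threshold effect.
2. Have the images read blind, mixed with other scans. Hottest voxels can shift toward preserved anterior putamen or caudate and hide posterior loss. Check the overlays, then measure posterior putamen, asymmetry and putamen-to-caudate ratio in everyone.
3. Check head size. Affine normalization leaves small heads with oversized striata, so a fixed voxel count inflates their ratios. See whether the seven have high native-to-template determinants (DET, in millimeters, larger for smaller heads) and whether control ratios rise with DET. If so, multiply everyone's voxel count by DET^0.6, within generous masks, and rederive the cutoff.
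4. Inspect the reference region, because atrophy or misregistration can lower its counts and inflate ratios. Recalculate with a second reference.
5. Review medication at the time of scanning. SSRIs can raise ratios by roughly 10%, so repeat the analysis without those taking them.
6. Confirm the diagnoses and consider the two dementia cases separately, since a minority of people with Lewy body dementia have normal scans even at diagnosis.

If some remain convincingly normal, repeat imaging is the best test. A newly abnormal scan would support late or rapid nigral involvement, while a normal one in established parkinsonism should prompt diagnostic review. Until then, describe them as converters with baseline binding above the cutoff.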